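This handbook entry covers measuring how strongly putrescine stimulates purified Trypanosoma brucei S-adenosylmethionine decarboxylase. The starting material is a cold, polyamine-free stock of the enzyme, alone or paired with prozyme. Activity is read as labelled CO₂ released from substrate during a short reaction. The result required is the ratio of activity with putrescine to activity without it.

1. Dilute the protein in substrate-free assay buffer. Use 20–40 µM for the enzyme alone, which is weakly active, or about 50 nM for wild-type heterodimer.
2. Divide it between two tubes, adding putrescine to 4 mM in one and an equal volume of buffer to the other, so that protein concentrations match.
3. **Cap both tubes and incubate them for two hours at 37°C.** This is the critical step. Stimulation apparently takes time to develop despite the high concentration, so reactions started straight from the stock risk reading low. The unstimulated rate is reported to be unaffected.
4. Introduce a little prewarmed labelled substrate, maintaining the putrescine level. Seal at once with the trap fitted, so that no CO₂ escapes.
5. Stop with acid within the linear range, where counts reflect rate. Correct for blanks and divide the stimulated rate by the basal rate.
6. For a new preparation, repeat with incubations of 0, 30, 60, 120 and 180 minutes, because the necessary time is not firmly established. Look for a plateau with putrescine and no loss without it, as such loss would raise the ratio falsely.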